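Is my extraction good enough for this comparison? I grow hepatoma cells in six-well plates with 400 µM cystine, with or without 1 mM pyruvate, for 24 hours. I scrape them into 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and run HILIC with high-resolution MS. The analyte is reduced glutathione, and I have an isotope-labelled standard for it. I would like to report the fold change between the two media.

Yes, keep the NEM and compare the capped peaks as usual.

Capping does mislead when you want free cysteine and your media differ in pyruvate. Cysteine uses its neighbouring amino and thiol groups to bind pyruvate reversibly as a thiazolidine, and NEM draws the bound portion back out, inflating the apparent free pool. You are measuring glutathione, though. Its cysteine amino group is tied up in a peptide bond, so it cannot form that adduct. Your real risk is oxidation during handling, which NEM prevents.

1. Grow replicate wells for each medium, plus matching wells for measuring total cell volume.
2. Make fresh 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, and chill it. Add the same amount of labelled glutathione to the solvent for every sample, so that it is capped and carried through the preparation too.
3. Put the plates on ice and wash quickly, twice, with ice-cold saline.
4. Immediately scrape each well into 500 µL of solvent.
5. Centrifuge for five minutes at 17,000 × g and 4°C, and dry 350 µL of the supernatant under vacuum.
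6. Redissolve all samples in the same volume of 80% methanol, vortex, spin again and transfer to vials.
7. Inject in random order and integrate the glutathione–NEM adduct near m/z 433.139 in positive mode, along with its labelled counterpart. Look for uncapped glutathione near 308.091. An appreciable peak there means that capping was incomplete and needs more time or reagent.
8. Divide the unlabelled area by the labelled area, then by cell volume. Divide the pyruvate group's mean by the control mean, and repeat with independent cultures to estimate the uncertainty.

You can read the result directly as the fold change in reduced glutathione. There is no need for a surrogate or a second, uncapped extraction.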